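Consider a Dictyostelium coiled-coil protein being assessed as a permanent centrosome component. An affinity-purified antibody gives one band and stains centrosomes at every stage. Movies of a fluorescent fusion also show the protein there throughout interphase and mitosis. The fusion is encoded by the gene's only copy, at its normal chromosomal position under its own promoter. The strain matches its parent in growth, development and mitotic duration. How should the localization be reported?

Apparent permanence is doubtful when it rests on an overexpressed fusion and an antibody without genetic validation, because excess protein and cross-reaction can each produce a constant dot. Here, however, the fusion is expressed from the endogenous locus in a healthy strain. No added promoter or extra copy is driving it onto the centrosome, and the movies do not depend on antibody specificity. The ordinary reading is therefore right. Report the protein as centrosomal throughout the cycle, as structural proteins can be. Show each stage, give cell numbers, and present the staining as supporting evidence.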